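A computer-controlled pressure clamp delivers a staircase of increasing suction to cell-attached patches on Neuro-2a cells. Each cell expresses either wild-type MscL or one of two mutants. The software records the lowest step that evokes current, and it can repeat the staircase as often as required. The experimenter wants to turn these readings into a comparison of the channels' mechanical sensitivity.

A channel opens at tension τ. For an unsupported patch, τ = γ + rP/2, where γ is membrane–glass adhesion, r is approximately the tip radius and P is suction. Its threshold is therefore 2(τ − γ)/r.

Suppose the cytoskeleton initially bears an additional pressure S. The reading becomes P = 2(τ − γ)/r + S. A large, variable S obscures differences in τ and pushes readings toward the suction ceiling. If repetition weakens that support, later readings reflect the channel better. Keeping only the first staircase can thus hide a difference, and averaging everything dilutes it.

It follows that you should match pipettes and repeat the staircase, initially about ten times with recovery between runs. Watch for small, partial bursts to become full responses that are larger, quieter and close sharply. Classify sweeps blind, average each class within each cell and compare full thresholds. Report partial thresholds, cycles to conversion and unconverted patches separately.

This model is a sketch, supported by limited evidence from manual suction. Test it by excising patches, which should reduce S and reproduce the full thresholds.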